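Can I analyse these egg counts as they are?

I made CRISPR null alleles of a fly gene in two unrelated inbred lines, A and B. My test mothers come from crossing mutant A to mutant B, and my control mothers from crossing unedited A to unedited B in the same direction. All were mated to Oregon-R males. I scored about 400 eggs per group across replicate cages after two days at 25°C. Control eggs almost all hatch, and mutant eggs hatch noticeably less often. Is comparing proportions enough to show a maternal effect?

Yes, the ordinary comparison suits this design.

The time to worry is when the reference mothers are an inbred parental stock with fertility trouble of their own. Their eggs may die for one reason and the mutant's for another, leaving deceptively similar totals. Switching to balancer sisters can then overstate the difference, since they cover recessive background defects. Sorting that out takes both controls and timed embryos, analysed with and without the background arrests.

Your two groups, however, are the same A/B hybrid, and the control eggs almost all hatch. Recessive defects private to either line are complemented equally in both groups, and there is no sizeable background loss to separate out. Using independent alleles also makes an unrelated recessive editing hit an unlikely explanation.

Take one minus the fraction unhatched for each cage, and compare genotypes with a binomial model that allows for variation among cages. Give the difference and its confidence interval. Staining would help if you later want to know how the eggs fail, but your present question can be answered from the counts.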